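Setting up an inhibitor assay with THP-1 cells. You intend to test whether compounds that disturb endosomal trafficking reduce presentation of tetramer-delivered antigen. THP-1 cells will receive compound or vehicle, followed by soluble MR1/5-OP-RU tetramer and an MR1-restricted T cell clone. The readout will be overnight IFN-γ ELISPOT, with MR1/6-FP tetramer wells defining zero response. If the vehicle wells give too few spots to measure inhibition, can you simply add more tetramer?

Possible problem: Raising the dose may shift your zero and distort every inhibition value. High concentrations of MR1/6-FP tetramer produce an IFN-γ response with dendritic cells, although the plate-bound reagent produces none. This has been seen only qualitatively, with one clone, and may or may not carry over to THP-1 cells.

Check: Before adding compounds, culture your THP-1 cells and clone with MR1/6-FP at the largest dose under consideration and at dilutions that include each possible working dose. Set up corresponding MR1/5-OP-RU wells and wells without either tetramer. Expect THP-1 cells to need roughly 200 pM agonist tetramer for a half-maximal response, and build the range around that.

If the control rises: Try a smaller dose of both tetramers first, bearing in mind that success is not assured. To investigate, test a second lot, plate-bound tetramer, and soluble tetramer without THP-1 cells.

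Decision: Increase the tetramer only as far as MR1/6-FP remains indistinguishable from the no-tetramer wells. Test the compounds at a matched dose within that range that gives a clear agonist signal.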